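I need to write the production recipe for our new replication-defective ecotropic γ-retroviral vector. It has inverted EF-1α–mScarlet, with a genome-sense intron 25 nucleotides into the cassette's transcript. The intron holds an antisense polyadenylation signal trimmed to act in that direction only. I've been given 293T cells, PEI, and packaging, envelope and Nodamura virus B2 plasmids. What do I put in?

An internal polyadenylation signal raises fears of truncated genomes, but this one can't act on that strand.

More to the point, one of my supplies relieves a condition that this construct shouldn't have. Treating an absent condition buys the side effects and nothing else.

B2 helps cells tolerate double-stranded RNA from opposing transcripts. With the antisense transcript stopped in the intron, there should be almost none. B2 is then liable to cut titer, maybe by getting in the way of genome packaging. Adding it as insurance would probably cost me vector.

The recipe will therefore list just transfer, packaging and envelope plasmids, with a line saying that B2 is for intron-free inverted cassettes. I'll warn users to expect nearly dark producers, and to titer on NIH 3T3 cells below 20% positive. If we land far under a million transducing units per mL, my first check will be for rival splice sites flanking the packaging signal.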